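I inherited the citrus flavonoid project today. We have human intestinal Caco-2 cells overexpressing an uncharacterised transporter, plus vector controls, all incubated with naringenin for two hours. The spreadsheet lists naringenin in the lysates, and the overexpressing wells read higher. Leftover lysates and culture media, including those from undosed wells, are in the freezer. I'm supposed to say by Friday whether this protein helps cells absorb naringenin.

First I need to know what these cells turn naringenin into. Intestinal cells make glucuronides and sulfates, and the spreadsheet counts neither. If conjugation is fast, an exporter could deplete a large conjugate pool while free naringenin rises, and I would report the direction backwards. The evidence for that reversal is narrow and comes from plant cells, so I'll check our own samples.

I'll compare dosed and undosed controls by LC-MS, looking for additions of 176.032 Da for glucuronides and 79.957 Da for sulfates. If those and other derivatives are negligible, naringenin in lysate and medium will do.

Otherwise I need conjugate standards. I'll total every form as moles per well, calling the lysate sum C and the medium sum M. Then I'll check (C + M)/dose, because uneven losses could pass for transport. Higher C/(C + M) than controls, with less outside, would support uptake. A lower value, with more outside, would support efflux, though I wouldn't know which form crosses.

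Until then, I can report only that free naringenin is higher.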